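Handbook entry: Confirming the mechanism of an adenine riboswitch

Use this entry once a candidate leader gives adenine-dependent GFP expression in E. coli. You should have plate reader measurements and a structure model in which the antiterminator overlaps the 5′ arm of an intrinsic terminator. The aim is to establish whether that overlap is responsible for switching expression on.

1. Invert shared terminator pairs cumulatively, one at a time from each end. Four loop-end inversions can already cause leakage despite preserved pairing, GC content and U-tract.
2. Duplicate every construct, including wild type, without the aptamer and upstream antiterminator strand. This exposes each terminator's own performance.
3. Reject mutants whose duplicates leak more than wild type's, beyond replicate scatter. Their brightness cannot refute the model, and no universal safe count is known.
4. Conclude from the smallest remaining mutants that stay dark with and without adenine, because these isolate antiterminator loss.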